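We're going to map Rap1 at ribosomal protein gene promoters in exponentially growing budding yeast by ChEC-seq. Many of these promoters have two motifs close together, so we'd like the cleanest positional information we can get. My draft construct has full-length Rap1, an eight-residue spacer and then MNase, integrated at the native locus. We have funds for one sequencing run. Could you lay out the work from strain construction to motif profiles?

Replace the eight-residue spacer with the standard 33-residue linker. This matters more than anything downstream. Rap1 cuts strongly with the long linker, whereas experience at the bench says to expect no detectable cleavage with the short one. The reason has not been established. Abf1 and Reb1 tolerate shortening, but their patterns stay essentially the same, so they offer no promise of sharper positions either.

1. Fuse MNase residues 83–231 to the Rap1 C-terminus through the 33-residue linker, as in pGZ108. Leave the triple FLAG tag in, because it supplies much of that length. Verify the fusion by sequencing.

2. Prepare a control strain expressing free nuclear MNase at least as highly as Rap1, and take it through every step in parallel. It shows where the enzyme cuts without being tethered.

3. Permeabilise the cells with 0.1% digitonin for 5 minutes at 30°C, then start cleavage with 2 mM calcium chloride.

4. Take a short time course, stopping each aliquot with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS. Use about 30–40 seconds for the strong sites, since signal over background drops with longer digestion.

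5. Purify the DNA, select small fragments, sequence them and map the reads.

6. Count fragment ends at each base and multiply by genome size divided by the number of mapped fragments. Normalise the free MNase sample in the same way and subtract it.

7. Orient the Rap1 motifs and average the corrected signal over 100 bp windows centred on them. Strong motifs give three peaks, one in the centre and one on each flank.

That pattern comes from a single motif, so three peaks should not be counted as three binding sites. Make the long-linker strain, obtain its average profile, and use that profile as your guide when reading the promoters with paired motifs.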